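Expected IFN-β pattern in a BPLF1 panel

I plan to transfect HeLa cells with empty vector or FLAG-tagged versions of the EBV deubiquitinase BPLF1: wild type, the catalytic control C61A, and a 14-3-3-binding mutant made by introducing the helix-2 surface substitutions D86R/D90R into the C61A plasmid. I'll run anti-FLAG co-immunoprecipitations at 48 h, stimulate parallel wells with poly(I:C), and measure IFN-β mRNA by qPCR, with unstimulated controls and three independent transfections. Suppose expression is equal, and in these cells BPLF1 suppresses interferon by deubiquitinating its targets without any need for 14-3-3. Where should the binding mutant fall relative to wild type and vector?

The obvious reading is that, if suppression does not need 14-3-3, a mutant that only loses 14-3-3 binding should behave like wild type. Poly(I:C) would induce IFN-β strongly with vector, and much less with either wild type or the binding mutant.

That requires the binding mutant to be an active enzyme. One might wonder whether two charge reversals could disturb its fold and impair catalysis, but here there is no activity left to lose. D86R/D90R is being introduced into the C61A plasmid, so the product is the triple mutant C61A/D86R/D90R. It lacks the catalytic cysteine and cannot deubiquitinate its targets, however well it folds or is expressed.

Its failure to suppress IFN-β could easily be read as evidence that 14-3-3 binding is required, especially beside a co-immunoprecipitation showing lost binding. Yet C61A alone would fully explain that result. The triple mutant can be compared with C61A to test binding, but it cannot tell you whether the active enzyme needs 14-3-3.

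To ask that question, make D86R/D90R in the wild-type plasmid and confirm that it retains deubiquitinase activity, for example by labelling with a ubiquitin activity probe. Under your assumptions, that version should suppress like wild type.

The construct as planned will give high IFN-β after poly(I:C), about level with vector and C61A, and well above wild type.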